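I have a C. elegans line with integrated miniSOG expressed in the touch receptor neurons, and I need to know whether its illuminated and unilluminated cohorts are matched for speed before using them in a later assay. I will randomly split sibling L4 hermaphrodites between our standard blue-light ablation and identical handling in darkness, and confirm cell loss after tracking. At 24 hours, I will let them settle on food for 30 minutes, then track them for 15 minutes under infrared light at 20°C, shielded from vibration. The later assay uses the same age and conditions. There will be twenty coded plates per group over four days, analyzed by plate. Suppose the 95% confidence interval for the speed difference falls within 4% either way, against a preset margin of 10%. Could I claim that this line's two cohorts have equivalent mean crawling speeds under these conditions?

Your claim concerns the two cohorts as you will actually use them, which makes it fairly easy to test. Blue light can affect worms directly, miniSOG can damage nearby tissue, and losing touch neurons can reduce spontaneous activity. Any of these might change speed, but all are included in the comparison you are making. You would need further controls to separate their contributions, whereas establishing the net difference requires only these two groups.

Could the tracking conditions conceal a difference? The immediate escape response to blue light should be long over after 24 hours, and infrared imaging avoids provoking it again. Thirty minutes of settling and shielding from vibration reduce the chance that touch-sensitive controls are being stimulated while the ablated worms are not. Worms move slowly on food, so a difference might emerge off food or after a tap, but your later assay uses the same conditions and age as this one.

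Failed ablation would make the cohorts look misleadingly alike, and your confirmation of cell loss addresses that. Doing it after tracking also keeps mounting and fluorescence excitation from influencing the speeds. Randomly splitting siblings and coding the plates protect against selection and scoring bias. Analyzing twenty plates per group avoids treating worms on a shared lawn as independent, and running over four days makes the result less dependent on one batch.

The statistical reasoning is sound as well. A nonsignificant difference alone would not show equivalence, but you would have an entire 95% interval within 4% of zero, against a margin of 10% chosen beforehand. That is more demanding than the usual equivalence test, which uses a 90% interval, and you would pass with considerable room.

With that result, yes, you could confidently claim that this line's illuminated and unilluminated cohorts have equivalent mean crawling speeds, within 10%, at this age and under these conditions. Report the interval alongside the margin and go ahead with the later assay.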